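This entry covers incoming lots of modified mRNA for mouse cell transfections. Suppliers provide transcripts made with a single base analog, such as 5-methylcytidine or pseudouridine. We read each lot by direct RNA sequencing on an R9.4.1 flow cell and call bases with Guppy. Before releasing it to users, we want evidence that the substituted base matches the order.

1. Never judge a lot by total mismatches per base. U is the most error-prone base and can show the largest increase even when C is modified, so a correct lot could look wrong.

2. Sequence several independent unmodified preparations of that mRNA. Their variability sets the noise floor and the coverage needed.

3. Compute mismatches / (matches + mismatches) at each position, and deduct the control value for that exact position. This is the essential correction, because background differs between sites and a pooled deduction preserves the misleading U increase.

4. Rank the corrected values and tabulate reference bases in the 5% at either end. The most affected sites point to the modified base, which should be enriched over both the opposite end and the mRNA as a whole.

5. Vary the cutoff and repeat with controls alone. Real enrichment withstands the first check and is missing from the second.

6. Record only the probable parent base. The procedure cannot tell cytidine analogs apart or assess single molecules, and it is unsuitable for 2′-O-methylated lots.

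7. Include a verified standard for each new construct, analog, pore or base-caller, because little is known about how widely these patterns hold.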